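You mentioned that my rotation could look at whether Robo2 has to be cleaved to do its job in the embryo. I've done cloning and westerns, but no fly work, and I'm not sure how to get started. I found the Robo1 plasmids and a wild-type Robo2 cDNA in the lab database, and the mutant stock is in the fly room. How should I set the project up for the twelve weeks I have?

Aim to test whether uncleavable Robo2 rescues the robo2 mutant as well as wild type does. Transgenics take roughly six to eight weeks including balancing, so cloning is urgent, and a first rescue is a stretch goal.

- In weeks 1 to 3, sequence the cDNA and build tagged wild-type Robo2. Blot S2 cell lysate and medium to establish that Robo2 is cleaved, estimate the site from fragment sizes, and build two or three small deletions or swaps there. The Robo1 plasmids may include the uncleavable Frazzled fibronectin domain swap, but don't assume it transfers. In Robo3 it leaves cleavage intact and disrupts binding to RPTP69d, which raises surface receptor levels. Robo2 may differ, so confirm that variants resist cleavage and match wild type in surface levels and co-immunoprecipitation with Slit and RPTP69d. Otherwise, failed rescue could just reflect lost binding.
- By week 4, send wild type and the best variant that passes for injection into the same attP site, so expression is comparable. UAS constructs are flexible, though robo2 regulatory sequences are better if available, because overexpression itself misroutes axons.
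- In weeks 4 to 9, practice staining stage 16 embryos with anti-FasII and scoring midline crossing and lateral tract defects blind.
- In weeks 10 to 12, balance the transformants, check expression and begin rescue crosses.

This week, ask someone in the fly room to teach you virgin collection and check your crossing scheme. Expand the mutant stock and confirm it has a marked balancer for identifying homozygous embryos. Each generation takes ten days at 25 °C.

If injections slip, a validated uncleavable construct is still a good rotation result.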